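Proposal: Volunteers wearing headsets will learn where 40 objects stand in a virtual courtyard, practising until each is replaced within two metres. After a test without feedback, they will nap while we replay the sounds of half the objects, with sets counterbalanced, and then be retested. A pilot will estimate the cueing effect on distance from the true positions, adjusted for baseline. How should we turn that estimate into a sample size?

Review: Some objects will be more memorable than others, but counterbalancing takes care of that. Before counting volunteers, though, consider that learning can stop well short of the answer against which it is scored. Learners may then retain their own approximation, and a reminder that carries no correction probably preserves it. Distance from the right answer registers little of any sideways movement away from that approximation.

Here, a vase remembered 120 cm from its true spot could slip 50 cm sideways and score only 10 cm worse. A sound that prevented the whole slip would get a fifth of the credit, and adjusting for baseline error cannot recover the missing direction. The pilot could therefore lead you to recruit too many people, or abandon a real effect.

Personal offsets persist in screen tasks, but in a courtyard this is only a suspicion, so let the pilot test it. Save the coordinates, exclude likely baseline guesses, and compute drift, the distance between each object's placements before and after the nap. With conditions pooled, see whether mean drift is below mean final error for most volunteers. If it isn't, plan around error. If it is, prespecify drift as the primary measure of stabilization, with accuracy reported alongside. Then base the sample size on the smallest benefit worth detecting and the spread, across volunteers, of uncued minus cued drift. Budget generously, since the evidence that drift is more sensitive is still thin.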